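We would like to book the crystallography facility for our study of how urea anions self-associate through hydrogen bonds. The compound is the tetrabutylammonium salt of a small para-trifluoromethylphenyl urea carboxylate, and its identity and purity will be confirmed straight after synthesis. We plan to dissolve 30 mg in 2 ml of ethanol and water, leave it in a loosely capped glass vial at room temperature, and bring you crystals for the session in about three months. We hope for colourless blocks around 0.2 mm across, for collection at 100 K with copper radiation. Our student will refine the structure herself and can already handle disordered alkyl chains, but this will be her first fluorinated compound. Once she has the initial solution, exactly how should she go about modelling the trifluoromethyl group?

My first thought is rotational disorder, since an aryl trifluoromethyl group turns easily and often occupies two orientations even at 100 K. Before splitting it, though, I want to consider what else could produce awkward density there.

Absorption should be modest for a 0.2 mm light-atom crystal with copper radiation, and routine correction will handle it. Disordered butyl chains could muddy the map, but she can already model those.

Am I sure the group will still be trifluoromethyl? Its identity will be checked before three months in aqueous ethanol. These groups are usually inert, but this one is para to a urea NH, in a salt with a basic carboxylate. Deprotonation there could expel fluoride and lead to a carboxylic acid or ethyl ester. Water greatly weakens the carboxylate's basicity, so I expect this to be slow, but I cannot exclude it over months, and a minor product can crystallize preferentially. Restrained, partly occupied fluorines could then disguise a carboxyl group.

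So I would have her first inspect the difference map with the terminal atoms omitted. Three pyramidally arranged peaks about 1.33 Å from carbon, or a ring of density, support trifluoromethyl. Two peaks coplanar with that carbon and its ring neighbour, about 120 degrees apart, suggest a carboxyl group.

If the map supports fluorine, she should refine three fluorines anisotropically, splitting them only if elongated ellipsoids and intervening peaks demand it. She would then use PART 1 and PART 2 with occupancies of 21 and -21, SADI on the C–F and F···F distances, and RIGU with mild SIMU.

I expect an intact group in one or two orientations, with fair rather than complete confidence. My one precaution is a fluorine NMR spectrum of spare crystals just before the session, compared with the fresh material.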